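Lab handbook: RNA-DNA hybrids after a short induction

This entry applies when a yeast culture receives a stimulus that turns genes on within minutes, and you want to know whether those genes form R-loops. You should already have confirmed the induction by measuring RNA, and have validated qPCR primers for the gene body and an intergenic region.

A quick S9.6 DRIP can wrongly score these genes as hybrid-free, even with a successful control locus. Their hybrids are probably lost during DNA preparation. Use crosslinked immunoprecipitation of RNase H1 (R-ChIP).

1. Release tet-off FLAG-tagged RNase H1 from doxycycline 16 hours before harvest. Expression is controlled because excess enzyme can remove hybrids.
2. Prepare induced and uninduced cultures, including empty-vector cells, because busy genes give spurious ChIP signal.
3. Crosslink with 1% formaldehyde for 10 minutes at culture temperature, before pelleting. This is the critical step, as it records binding before handling disturbs it.
4. Quench, lyse and sonicate, saving 2% as input to measure recovery. Precipitate with anti-FLAG, wash, reverse crosslinks and purify.
5. Calculate percent input from qPCR as approximately 2 × 2^(Ct_input − Ct_IP). Avoid constitutive reference genes, since stress can repress them.
6. Require an induced increase above intergenic and induced empty-vector levels, to exclude background.

The readout is indirect and its advantage is not broadly established. Check that any associated phenotype grows in a THO mutant and shrinks with extra RNase H1.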